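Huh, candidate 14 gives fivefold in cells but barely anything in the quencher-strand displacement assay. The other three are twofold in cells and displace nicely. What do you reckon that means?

My bet is that 14 is your best switch and the assay suits it poorly. Displacement reports how readily ligand competes off a strand, whereas regulation depends on how the bound structure affects expression. I would consider these explanations in order:

1. It buries the annealing site in its own fold and excludes the quencher strand, so there is little to displace, however well it regulates. Fluorescence would already be high without ligand. Heat and slowly cool the strands together before adding magnesium, or move the annealing site.
2. The quencher binds but does not leave, so fluorescence stays low. Shorten it by two or three bases and incubate longer.
3. It needs its cellular context to fold. Try including the reporter's flanking sequence, at growth temperature with 1 to 2 mM magnesium.
4. The cellular effect is indirect. That is less likely given the other three, but check a binding-site mutant and an aptamer-free reporter, and resequence the construct.

The quickest test is to compare 14 alone, with quencher, and with quencher plus ligand, alongside one of the good displacers. Look at raw fluorescence, since normalising can hide poor initial quenching.

If that remains unclear, measure binding without a competing strand, using in-line probing or ITC. Provided the cellular controls hold, take 14 forward, and avoid using displacement to discard future candidates. If 14 does anneal poorly, Capture-SELEX using that site would tend to wash away similar sequences, so look for more among low-count clones or in any column-selected pools you have.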